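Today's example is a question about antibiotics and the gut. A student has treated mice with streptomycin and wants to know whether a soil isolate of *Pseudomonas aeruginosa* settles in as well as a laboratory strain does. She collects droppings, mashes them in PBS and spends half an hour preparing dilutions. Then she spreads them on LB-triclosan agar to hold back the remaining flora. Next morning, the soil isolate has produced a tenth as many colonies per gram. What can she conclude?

A plate counts only those living cells that can grow on it after the handling they received. Following thirty minutes in PBS, many normally resistant *P. aeruginosa* cells can fail on LB-triclosan. How many depends on the strain and, it seems, on crowding, so her gap might arise entirely at the bench. She should recount on triclosan-free Vogel–Bonner minimal agar, or use LB in place of PBS at every step. The evidence is still slim, especially for feces, so she should check each strain's recovery against plain LB using identically handled cultures.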